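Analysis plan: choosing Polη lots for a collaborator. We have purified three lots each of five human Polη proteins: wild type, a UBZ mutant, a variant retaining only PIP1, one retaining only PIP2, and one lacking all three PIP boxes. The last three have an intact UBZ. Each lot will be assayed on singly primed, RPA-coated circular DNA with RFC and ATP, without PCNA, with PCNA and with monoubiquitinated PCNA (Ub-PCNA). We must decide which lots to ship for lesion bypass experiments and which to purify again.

Each lot will be judged against the pattern for its remaining motifs. Crucially, a good triple PIP mutant extends less with either clamp than without one. Loaded PCNA appears to obstruct the primer end, and the UBZ gives stimulation only when at least one PIP box remains. Requiring "unchanged" or "partly rescued" would send good lots back for purification.

1. Record these expectations, relative to each protein without PCNA.

| Protein | PCNA | Ub-PCNA |
|---|---|---|
| Wild type | Higher | Higher still |
| UBZ mutant | Higher | No further gain |
| PIP1 only | Marginally higher | Higher |
| PIP2 only | Lower | Slightly higher |
| No PIP boxes | Lower | Lower |

2. Start with 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC, 20 nM PCNA trimer, 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. Ensure that the no-PCNA signal is unsaturated and strong enough to reveal a decrease.

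3. In every lane, measure the fraction of primers extended beyond one fixed length. Divide each clamp lane's fraction by that lot's no-PCNA fraction.

4. Confirm clamp loading by checking that wild type is stimulated with the same reagents.

5. Judge catalytic activity from the no-PCNA lane alone, against a reference preparation.

6. Ship triple mutant lots with normal basal activity and both ratios below one. If the lanes are equal, check loading and saturation. If the lot is stimulated, hold it and look for a mix-up or contaminating polymerase. Ship other variants when their basal activity is normal and they match the table.

7. Repeat the triple mutant reactions without RFC to test whether inhibition depends on loading.

These patterns rest on limited, qualitative evidence, so numerical limits will come from replicates of verified preparations. We will tell the collaborator that inhibition may differ with other protein ratios or linear templates.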